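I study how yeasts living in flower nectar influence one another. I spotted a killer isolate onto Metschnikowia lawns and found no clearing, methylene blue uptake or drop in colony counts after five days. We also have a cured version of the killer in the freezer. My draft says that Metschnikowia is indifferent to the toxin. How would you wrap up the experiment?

Repeat the plates with the cured strain alongside, incubate longer, and examine the cells before keeping that sentence. Your three measurements only test for inhibition or death. Surviving yeasts can respond with a late, white, raised halo enriched in elongated cells, though whether yours do is unknown. Try reading every two days for two weeks, a provisional schedule. Compare elongated-to-normal ratios beside each spot and in distant lawn, looking for an increase confined to the killer. Until then, write "no killing detected; morphology not assessed."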